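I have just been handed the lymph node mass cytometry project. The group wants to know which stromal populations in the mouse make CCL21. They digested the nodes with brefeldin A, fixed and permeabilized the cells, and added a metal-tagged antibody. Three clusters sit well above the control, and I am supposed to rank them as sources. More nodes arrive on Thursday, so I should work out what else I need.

Switching to metal tags doesn't tell me where the antibody bound. CCL21 sticks to cell surfaces, and permeabilized cells keep that coat, so a cluster could look bright on its neighbors' output. Brefeldin A won't strip it, and an isotype won't flag specific binding.

On Thursday I'll stain half of each sample cold and intact, and half after permeabilization, with matched antibody and separate backgrounds. Corrected total minus corrected surface gives me a rough internal signal for ranking. Since cells also swallow protein, I'll require Ccl21 transcript before calling any cluster a source.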